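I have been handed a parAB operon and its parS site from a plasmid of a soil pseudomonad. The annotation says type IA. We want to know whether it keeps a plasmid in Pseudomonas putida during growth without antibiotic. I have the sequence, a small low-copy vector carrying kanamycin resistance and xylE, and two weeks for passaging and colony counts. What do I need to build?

My first thought is direct cloning, but this kind of ParB spreads from parS and could silence the vector's replication or resistance genes. A working cassette would then look useless. Terminators won't stop it, and it may cross kilobases of spacer.

I'll put one symmetric, high-affinity lac operator on each side of the whole operon, promoter and parS included. The origin, replication genes, marker and xylE stay outside. Above all, I need lacIq on the backbone, because the barrier is bound LacI. Abundant repressor can make the difference between most cells losing the plasmid and most keeping it. That also means no IPTG.

First I'll confirm that P. putida loses the empty vector quickly. Then I'll passage empty and cassette vectors, each with and without lacIq, in triplicate. At 0, 20 and 40 generations, I'll divide plasmid-bearing colonies by all colonies on nonselective plates, checking xylE scores by replica plating and copy number by qPCR.

Support for this roadblock is narrow and comes from E. coli, so those controls matter here. Stabilization only with lacIq would suggest that spreading was hiding partition activity.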